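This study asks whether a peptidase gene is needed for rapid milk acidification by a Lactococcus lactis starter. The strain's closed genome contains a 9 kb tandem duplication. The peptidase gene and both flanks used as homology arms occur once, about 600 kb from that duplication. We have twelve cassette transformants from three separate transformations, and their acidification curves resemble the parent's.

We will analyze these as ordinary knockouts. Assigning insertions to individual copies matters when a cassette can enter either of two repeats, because every recovered clone may spare the copy that drives the trait. Our target occurs once, so that cannot happen here. We will confirm both cassette boundaries and loss of the intact gene by PCR, then compare one verified clone per transformation with the parent in replicate milk cultures. We will report the difference in time to pH 5.0 with its confidence interval. If that interval excludes a meaningful delay, we will call the gene dispensable under these conditions.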